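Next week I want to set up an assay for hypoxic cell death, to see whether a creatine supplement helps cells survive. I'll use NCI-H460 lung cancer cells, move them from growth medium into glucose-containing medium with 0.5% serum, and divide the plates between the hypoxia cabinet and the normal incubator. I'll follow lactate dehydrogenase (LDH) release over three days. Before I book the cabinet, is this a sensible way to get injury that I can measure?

The part that makes me pause is the drop in serum. I remember that SK-N-SH neuroblastoma cells come through oxygen deprivation mostly intact if they have glucose and no serum. Labs don't all agree about serum removal, so with a neuroblastoma line I would default to 10% and check both ways before committing.

But my cells are H460, a non-neuronal tumour line, and their response is known to go in the opposite direction. Lowering serum to 0.5–1% increases their death under hypoxia. The reason for the difference is unknown, and I don't need it to make this choice. Putting full serum back would work against the injury I am trying to produce.

What I do need is the usual matched comparison. My normoxic plates will get the same low-serum medium and seeding density, and each condition will have a medium blank and a lysis maximum. I'll score creatine against the excess release in hypoxic vehicle wells. I'm booking the cabinet and staying with 0.5% serum.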